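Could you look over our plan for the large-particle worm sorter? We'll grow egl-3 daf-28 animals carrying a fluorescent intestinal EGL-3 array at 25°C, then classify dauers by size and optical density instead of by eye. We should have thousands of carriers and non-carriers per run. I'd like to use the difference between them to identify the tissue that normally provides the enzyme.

Your counts arise from enzyme supplied by an array, so they measure what that transgene can do, however many worms you sort. In this assay, neuronal, intestinal and even muscle-directed EGL-3 all give some rescue, although the main substrates are neuronal. Outcomes differ across labs, so run all three yourself, with two or three reporter-confirmed lines each against non-carrier siblings. Then try removing native EGL-3 tissue by tissue. That approach is unproven here, and redundancy could conceal a source. Make those removal strains before naming the provider.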